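An unchanged protein band can tempt you to say that the enzyme Akt leaves a protein complex intact. Yet Akt binds only a tiny fraction of the complexes, so isolating them all buries a large change among untouched copies. Isolating Akt with its passengers reveals it.

Similarly, a resistance gene can reduce a plant's viral load and yellowing while its leaves still curl. A combined severity grade follows the stubborn symptom and understates the protection. In both cases, something unresponsive is counted together with something that responds.

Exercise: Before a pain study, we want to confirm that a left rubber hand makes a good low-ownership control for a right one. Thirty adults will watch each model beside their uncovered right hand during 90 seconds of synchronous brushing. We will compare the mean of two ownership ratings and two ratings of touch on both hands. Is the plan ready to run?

Solution: This mean also combines distinguishable responses, and any that stay put will shrink the contrast. Ownership corresponds to the Akt-bound complexes and the yellowing, while touch corresponds to the untouched complexes and the curling. On the limited evidence available, a wrong-sided model beside a visible real hand lowers ownership but leaves the feeling of double touch about as strong. A useful control could therefore be rejected.

Change the analysis before running. Average only the two ownership ratings, including one worded without reference to side, and compare the models with a paired t-test. Report touch separately, and state beforehand that high touch ratings with the left model will not count as failure of the control.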